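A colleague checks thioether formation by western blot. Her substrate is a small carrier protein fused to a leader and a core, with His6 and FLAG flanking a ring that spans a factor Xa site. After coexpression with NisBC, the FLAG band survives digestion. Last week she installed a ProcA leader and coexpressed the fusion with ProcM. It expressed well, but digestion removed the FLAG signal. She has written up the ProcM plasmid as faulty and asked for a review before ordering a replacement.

The blot does not yet justify replacing the plasmid. It suggests that this particular substrate stayed linear, and that substrate includes its tags. FLAG puts a dense patch of mostly acidic residues beside the intended ring. NisBC can accept such a core while ProcM fails on it, even with a matching leader. ProcM's tolerance of diverse natural cores need not extend to an epitope tag.

She should first replace FLAG with the more neutral HA, leaving His6, the ring and the ProcM plasmid alone. She should then express both versions with and without ProcM, capture them through His6, and blot digested and mock-digested portions with the appropriate antibody. Percent resistance is 100 times the digested full-length band intensity divided by the mock-digested intensity.

If the HA version gains ProcM-dependent resistance, the plasmid works. If both remain at background, a natural ProcM substrate is the next test. Support for this swap is narrow, and charge is only the suspected cause, so she should compare tags directly with each new synthetase.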